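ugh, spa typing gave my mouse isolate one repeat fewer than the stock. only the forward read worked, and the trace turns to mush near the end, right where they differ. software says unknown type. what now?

Resequence before believing it. A missing repeat at the ragged end of a single read is most likely a base-calling error, which would also explain the unknown type.

1. Restreak the isolate and stock, and repeat the PCR from single colonies, since mixed template can scramble a trace partway through.
2. Run both products side by side on a long 2 to 3% agarose gel. One repeat is usually 24 bp, so a real loss should show as a small shift. A lane with both products mixed makes this easier to see as a doublet.
3. Clean up the products and sequence both directions with fresh primer. The reverse read matters most, because it reaches your bad region early. If it fails again, use an alternative published reverse primer or nanopore amplicon sequencing.
4. Check that the consensus includes both flanking signature sequences, then compare the repeat order with the stock's.

If they match and the mice were free of S. aureus at baseline, you're done. If clean reads show one repeat missing and the rest unchanged, it may well still be your strain, as spa repeats occasionally get deleted. Type a few more colonies from the mouse and stock to see whether the variant was already there. Include any baseline or sham isolates, since purchased mice can carry their own S. aureus, even of the same MLST type as your stock. Submit the traces to Ridom SpaServer if the type is new. A quite different repeat pattern points to another strain. Save whole-genome sequencing for when you can't rule out a similar resident and your conclusion depends on proving identity.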